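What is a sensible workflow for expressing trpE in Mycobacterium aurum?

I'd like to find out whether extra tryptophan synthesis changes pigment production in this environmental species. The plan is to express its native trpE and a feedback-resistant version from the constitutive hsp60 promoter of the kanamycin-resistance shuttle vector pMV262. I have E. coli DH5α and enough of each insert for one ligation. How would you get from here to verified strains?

Spend only a little of each ligation at first. Two feedback-resistant mycobacterial trpE variants, Ser67Ala and His170Asn, consistently fail to clone in DH5α with your vector and promoter, although the wild type clones. It isn't established that an M. aurum counterpart does the same, but if so, the standard workflow would consume your only variant ligation for nothing.

1. Prepare competent M. aurum ahead of time.
2. Treat the cut vector with 0.5 µL alkaline phosphatase for 30 minutes to limit self-ligation, then clean it up.
3. Set up matched wild-type, variant and vector-only ligations. Save most of each.
4. Transform small portions into the same batch of DH5α and compare colony counts. The vector-only plate shows your background.
5. Screen for orientation, then sequence the promoter and whole insert. Colonies can carry empty or damaged plasmids, so base your decision on the sequences.

If you find an intact variant, miniprep it and proceed normally. If even the wild type fails, troubleshoot the ligation and cells.

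If only the wild type comes out right, the first thing to try is electroporating the saved variant ligation straight into M. aurum. This yields correct clones of the two variants above in M. bovis BCG, though you would be extrapolating to your species.

For BCG, conventional starting conditions are desalted DNA, a 0.2 cm cuvette, and a pulse of 2.5 kV, 25 µF and 1,000 Ω. The cells recover in antibiotic-free broth, and all are plated on 7H11 with 25 µg/mL kanamycin for three weeks at 37°C. Adjust growth and selection conditions to suit M. aurum.

Screen any colonies by PCR across the vector-insert junctions so that chromosomal trpE cannot fool you. Confirm by digestion and sequencing, and take only confirmed clones into the pigment assay.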